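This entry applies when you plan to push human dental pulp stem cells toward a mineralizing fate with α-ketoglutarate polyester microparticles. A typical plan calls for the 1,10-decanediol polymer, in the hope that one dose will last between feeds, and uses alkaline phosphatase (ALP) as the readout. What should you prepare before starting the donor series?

1. Make 1,8-octanediol particles first. In mouse pre-osteoblasts they raise ALP, while decanediol particles can lower it. That reversal is a risk to check in pulp cells.
2. Test both, size-matched, at 20, 60 and 120 µg/mL, because release rate cannot establish activity.
3. Include untreated, PLGA-particle and free-diol wells (at the full-hydrolysis concentration) to help interpret any harm.
4. Read viability and ALP per cell on day 7, so cell loss isn't mistaken for poor differentiation.
5. Let release rate decide only among tolerated, active formulations. If decanediol falls short of octanediol, set it aside.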